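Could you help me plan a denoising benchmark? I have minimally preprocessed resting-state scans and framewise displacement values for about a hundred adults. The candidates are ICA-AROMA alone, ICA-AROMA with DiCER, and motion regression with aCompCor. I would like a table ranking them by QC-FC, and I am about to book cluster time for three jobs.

Book enough time to run both AROMA pipelines about ten times, from the ICA right through to QC-FC. Different random starts remove different components, and DiCER compounds the change. At your sample size, that can push the cohort's mean QC-FC several hundredths up or down, so three single jobs could pick a winner by luck.

Change only the seeds, record them, and make sure no cached decomposition gets reused. Each pass needs its own tissue signals, DiCER regressors, filtered data and connectivity matrices. One aCompCor job is enough because it has no random step.

In your table, give the average, lowest and highest value across passes for both signed mean and median absolute QC-FC. Mark a ranking as run-dependent wherever a rival sits inside that range. Add passes if the standard deviation divided by the square root of their number is not yet small beside the gap between candidates.

Check distance dependence and preserved signal on every pass too. Few datasets have been examined this way, so your spread may be wider or narrower than I suggest.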